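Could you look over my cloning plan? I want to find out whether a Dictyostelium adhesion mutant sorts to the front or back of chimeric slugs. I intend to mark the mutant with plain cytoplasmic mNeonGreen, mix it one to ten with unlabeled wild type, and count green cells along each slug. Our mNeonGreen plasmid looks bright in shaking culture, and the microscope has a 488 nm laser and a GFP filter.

Mark the mutant with Achilles, which suits your existing optics. Unfused mNeonGreen has a free C-terminus, and in that form it can shine during growth yet lose most of its fluorescence by the slug stage. You would count dark mutants as wild type. In a fusion you could put mNeonGreen ahead of its partner, but your marker stands alone.

Laboratories differ on whether they see this loss, so check your strain. Before mixing, develop the marked cells by themselves and confirm that cells throughout each slug remain visible.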